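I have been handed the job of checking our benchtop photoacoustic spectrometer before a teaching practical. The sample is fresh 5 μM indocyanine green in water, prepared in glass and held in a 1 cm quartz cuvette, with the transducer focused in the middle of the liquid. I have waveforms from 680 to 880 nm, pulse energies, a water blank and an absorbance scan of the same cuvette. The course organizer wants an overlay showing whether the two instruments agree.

These waveforms arise when dye absorbs a light pulse, warms the water slightly and launches a pressure wave. At modest pulse energies, the amplitude is proportional to the absorption coefficient times the local fluence. Once I account for the light delivered, the spectrum should follow absorbance, provided both instruments see dye in the same state.

That condition can fail in narrow PTFE tubing, where aqueous indocyanine green collects on the wall and seems to aggregate, producing a ring and a redder spectrum. My sample, though, went from glass into quartz, and both instruments read the bulk liquid in the very same cuvette. I have no difference between containers to untangle, so the ordinary comparison will do.

1. I will check that the waveforms are not clipped and choose one time window corresponding to the focus.
2. I will divide each waveform, including the blank's, by its recorded pulse energy, then average the repeats at each wavelength.
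3. I will subtract the normalized water waveform and measure the remaining amplitude in that window.
4. I will use the measured absorbance to allow for light lost before the focus. With absorbance a per centimeter and a path of d centimeters, the fraction arriving is 10^(−ad), so I will divide by that.
5. I will scale the photoacoustic and blank-corrected absorbance curves to their own maxima and plot them on the same wavelength grid.
6. I will compare the peak positions, which I expect near 780 nm, and the relative heights of the shorter-wavelength shoulder.

If the curves agree within the wavelength step and the scatter between repeats, I can give the organizer the overlay as it stands. If they differ, I will check the energy meter's wavelength response and the laser tuning, and repeat the absorbance scan to see whether the dye has faded.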